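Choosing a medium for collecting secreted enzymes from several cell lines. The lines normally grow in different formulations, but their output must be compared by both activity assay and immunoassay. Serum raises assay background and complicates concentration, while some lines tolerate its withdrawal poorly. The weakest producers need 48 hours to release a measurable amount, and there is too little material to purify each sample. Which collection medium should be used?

Use phenol red-free DMEM/F-12 for every line, with insulin-transferrin-selenium, 0.1% BSA and pyruvate brought to 1 mM. BSA limits adsorption, while pyruvate scavenges peroxide that can inactivate enzymes.

Grow cells in their usual media to about 70% confluence, wash twice and collect for 48 hours in a reduced volume, protected from light. Normalise to viable cell number.

If any line falls below 90% viability, use 0.5 to 1% serum for all, with matching blanks, or try Opti-MEM. If you must concentrate heavily, omit BSA and use low-binding plastic.

Before committing, incubate a known amount of each enzyme in cell-free medium for 48 hours at 37°C and compare it with a fresh spike in both assays. Spiking only at harvest misses activity lost during collection.

If you are measuring myeloperoxidase, peroxide inactivation varies by line, so add fresh catalase daily (start near 0.5 µM). Immunocapture and wash before measuring activity, since catalase consumes assay peroxide.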